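An ingredient can look useless simply because the system has had its share already. To turn rhinoceros stem cells into precursors of eggs and sperm, we give the growth factor BMP4 in two stages. Yet some cells do best with none in the second, possibly because the first met their needs. Those factor-free cultures make a misleading negative control, since a sample's history counts toward its dose.

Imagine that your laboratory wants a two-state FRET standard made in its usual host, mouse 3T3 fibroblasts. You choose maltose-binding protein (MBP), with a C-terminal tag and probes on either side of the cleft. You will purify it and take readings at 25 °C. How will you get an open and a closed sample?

The tempting answer, leaving maltose out or putting it in, again treats the last step as the whole exposure. If that exposure began earlier, the two samples converge. Think of expression in the fibroblast as stage one and your maltose as stage two. Your open distance could come out too short.

You can't just omit a dose here, because you need to undo stage one. Wild-type MBP from human HEK293T cells can remain closed after thorough washing and ion exchange, apparently gripping a host ligand despite its modest, micromolar affinity for maltose. Mouse cells may do likewise, so test for it. Build in W340A to weaken the pocket, titrate to 10 mM maltose, and call the starting state open only if you see a saturable change of about the predicted size.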